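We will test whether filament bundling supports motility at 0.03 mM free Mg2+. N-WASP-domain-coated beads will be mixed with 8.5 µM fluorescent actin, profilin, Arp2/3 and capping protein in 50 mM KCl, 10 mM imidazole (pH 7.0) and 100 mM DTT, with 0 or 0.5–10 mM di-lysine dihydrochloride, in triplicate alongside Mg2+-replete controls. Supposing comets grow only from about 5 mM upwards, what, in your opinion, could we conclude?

The obvious reading is that di-lysine, a small polycation that can screen and bridge negatively charged actin filaments, replaces Mg2+ in promoting the bundling that supports comet growth. A threshold in the millimolar range suits such a weak, cooperative interaction.

The added salt also raises ionic strength and osmolarity, which could undermine that reading if either alone switched motility on. At 5 mM, however, it adds at most roughly 15 mM ionic strength to more than 50 mM, and about 15 mOsm to more than 200 mOsm. Actin polymerisation and Arp2/3-driven motility work well across roughly 50–100 mM KCl, so this modest shift is unlikely to turn no comets into comets. There is also no membrane for osmotic pressure to act across.

The straightforward interpretation therefore holds. You could conclude that about 5 mM di-lysine substitutes for millimolar Mg2+ in motility, so the requirement is not specific to magnesium. This supports a role for cation-mediated bundling, with the bundling itself inferred unless you see it in the fluorescence images.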